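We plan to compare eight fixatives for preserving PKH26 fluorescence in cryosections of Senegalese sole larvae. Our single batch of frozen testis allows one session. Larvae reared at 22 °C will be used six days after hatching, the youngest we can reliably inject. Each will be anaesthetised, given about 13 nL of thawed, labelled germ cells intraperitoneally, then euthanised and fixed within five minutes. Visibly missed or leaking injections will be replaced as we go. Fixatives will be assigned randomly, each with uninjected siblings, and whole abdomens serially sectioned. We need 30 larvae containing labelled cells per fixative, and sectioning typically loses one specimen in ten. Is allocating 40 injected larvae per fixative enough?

We start with the known loss. Forty larvae at 90% recovery give 36 on average, with a standard deviation of about 1.9. We fall below 30 only by losing eleven or more, which for independent losses happens about 0.15% of the time per fixative, or roughly 1% across all eight.

Now we ask whether a sectioned larva will actually contain cells. In a transplantation experiment we would discount heavily for mortality, rejection and failed colonisation, but five minutes leaves essentially no time for those. We only need the cells to be in the cavity, and even those damaged by thawing can carry membrane dye. Visible misses and leaks are replaced, which covers the main difficulty of injecting such small larvae. Some failures may go unseen, but an illustrative 5% would still leave about 34 per group. Serial sectioning of the whole abdomen makes it unlikely that we overlook the deposit.

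Then we consider what else could separate the groups. Cells may settle or deteriorate during the session, but random assignment spreads that across fixatives. Fixatives also change tissue autofluorescence, particularly if they contain glutaraldehyde, so a shared background control would mislead us. Here each has its own uninjected siblings.

A fixative could also extract the lipophilic dye or retain loose cells poorly, leaving fewer than 30 visibly positive larvae. Since all groups receive the same injections, that shortfall would tell us the fixative performs badly for this purpose. Those dark specimens are results, and injecting more to reach 30 bright ones would only obscure the difference we want to measure.

Forty per fixative is enough, with only a small risk of running short through handling, so we go ahead with the 320 injected larvae and their sibling controls.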